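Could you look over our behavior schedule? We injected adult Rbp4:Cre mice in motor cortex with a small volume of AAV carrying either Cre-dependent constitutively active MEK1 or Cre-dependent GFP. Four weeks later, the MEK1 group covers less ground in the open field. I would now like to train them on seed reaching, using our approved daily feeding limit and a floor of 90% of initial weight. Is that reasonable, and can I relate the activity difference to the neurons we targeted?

Yes to both. The time to worry with this driver is when it is bred to an inherited activated MEK1 allele. Cre then turns the allele on in the liver as well, the liver enlarges, and routine dieting can be fatal. Those animals need a 2-4 hour fast and a 5-minute session instead, and their inactivity may have a systemic source. Your construct went directly into cortex, so MEK1 activation is local and Cre in the liver has no inherited allele to act on.

Go ahead with your approved feeding limit in both groups, with the usual daily weights and health checks. Habituate and shape the mice, then train for your normal session length. Have someone blind to treatment score successful retrievals as a fraction of attempts, and confirm that the GFP group learns.

At the end, verify injection placement and layer V expression in sections. If those are on target, you can reasonably interpret the distance difference as an effect of activating MEK1 in the transduced neurons.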